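A dish of gene-edited cells can hold a smaller edited share next week than it does today. When the editor is delivered with the chemical polyethylenimine, the successfully edited cells probably also receive the most toxic dose, and their neighbours overtake them.

Root bacteria offer a counterpart. Researchers label them with a small DNA circle conferring antibiotic resistance, but some strains shed it when grown without the drug, and are then undercounted. In each case, the descendants being measured no longer represent the cells originally prepared.

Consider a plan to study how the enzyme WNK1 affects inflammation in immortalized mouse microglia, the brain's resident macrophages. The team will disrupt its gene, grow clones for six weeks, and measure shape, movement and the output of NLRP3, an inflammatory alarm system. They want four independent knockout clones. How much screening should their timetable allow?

Those six weeks are also a contest, in which cells spared a costly change can displace those carrying it. Knockouts stand where the edited cells and labelled bacteria stood, though their burden is different. WNK1 limits the ion loss that trips NLRP3, and that alarm can kill the cell. A timetable based on editing efficiency might end with nothing to compare.

In immortalized mouse macrophages, stable Wnk1 knockouts appear to be selected against, probably in just this way. About one clone in five is null when NLRP3 or its partners ASC or caspase-1 are absent. Microglia may differ, and a pilot comparing null yields with and without ASC should tell. But this team needs the alarm intact, so it should budget for inducible deletion. That means expanding cells whose Wnk1 can be excised by the drug-activated enzyme CreERT2, adding 4-hydroxytamoxifen for 48 hours, confirming protein loss, and promptly assaying four separately treated batches beside treated controls.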